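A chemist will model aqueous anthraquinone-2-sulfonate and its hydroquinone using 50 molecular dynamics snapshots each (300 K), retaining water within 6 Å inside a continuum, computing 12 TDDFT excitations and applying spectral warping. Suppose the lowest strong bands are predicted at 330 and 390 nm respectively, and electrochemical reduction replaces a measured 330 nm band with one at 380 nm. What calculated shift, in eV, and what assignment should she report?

You need to convert each wavelength to energy before subtracting. Using E = 1239.84/λ, the calculated bands lie at 3.76 and 3.18 eV, a decrease of 0.58 eV. The measured bands lie at 3.76 and 3.26 eV, a decrease of 0.49 eV before rounding.

Cutting the explicit water at 6 Å could leave some dependence on cluster size. However, that distance includes roughly two hydration shells, covering the important hydrogen bonds, and the continuum supplies most of the more distant polarisation. I would roughly expect residual errors of hundredths of an eV, perhaps a tenth, with partial cancellation between the two forms. That could contribute to the mismatch, but undermining the assignment would take several tenths.

Spectral warping would make the agreement circular if each species were adjusted to its own measured band. Ordinarily, though, the correction comes from higher-level calculations, so she simply needs to state the reference used. The remaining discrepancy is comfortably within normal TDDFT error.

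She should report a calculated red shift of about 0.58 eV on reduction, compared with about 0.49 eV measured, an overestimate of less than 0.1 eV. The disappearing 330 nm band belongs to the quinone's lowest strong π→π* transition, and the new 380 nm band should be assigned to the lowest strong π→π* transition of the hydroquinone, 9,10-dihydroxyanthracene-2-sulfonate, formed by two-electron, two-proton reduction. The shift also makes chemical sense, because reduction establishes anthracene-like conjugation across all three rings.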